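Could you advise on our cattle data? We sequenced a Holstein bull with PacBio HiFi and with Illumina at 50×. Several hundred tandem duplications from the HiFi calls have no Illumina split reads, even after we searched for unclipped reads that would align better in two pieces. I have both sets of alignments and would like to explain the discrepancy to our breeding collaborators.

Most people would overlap the calls with repeats and blame identical copies. Yet in humans, roughly three quarters of such duplications have distinctive junctions, which few correctly sequenced reads cross. Cattle may differ, so measure both properties.

Assemble an accurate long-read consensus of each duplicated allele. Calculate the fraction of read-length, breakpoint-crossing windows that score better against the reference with only that duplication added than against the original. Then map your Illumina reads to the consensus and count error-free crossings. A fraction below 0.3 means an uninformative junction. At least 0.5, with under five reads, suggests poor sequencing.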